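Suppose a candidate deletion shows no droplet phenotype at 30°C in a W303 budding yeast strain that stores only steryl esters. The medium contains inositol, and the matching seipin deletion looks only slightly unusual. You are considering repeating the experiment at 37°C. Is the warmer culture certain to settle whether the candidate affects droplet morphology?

No, but it is the right next experiment. Without it, you risk dismissing the gene in conditions that barely reveal seipin loss, as can happen when ester-only cells make a few small droplets at 30°C.

Growth at 37°C increases droplet number and gives Sei1 and Ldb16 mutants a pronounced defect in BY-derived dga1Δ lro1Δ cells. Extra steryl ester is probably part of the reason, though membrane lipids change too. Your background or inositol supply might alter the benefit, and it is unproven for other genes.

Grow the parent, candidate and sei1Δ for 24 hours at each temperature, preferably in inositol-free synthetic glucose medium. Check viability, stain with BODIPY 493/503, and compare full size distributions. If the control is clear only at 37°C, adopt that temperature and retest earlier negatives.

If neither works, check imaging resolution. Then, or if heat harms the cells, try a strain lacking all four neutral lipid acyltransferases. Grow it in raffinose, induce plasmid-borne ARE1 with 2% galactose, and score at 24 hours. Withhold any negative verdict until the seipin control is clearly abnormal.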